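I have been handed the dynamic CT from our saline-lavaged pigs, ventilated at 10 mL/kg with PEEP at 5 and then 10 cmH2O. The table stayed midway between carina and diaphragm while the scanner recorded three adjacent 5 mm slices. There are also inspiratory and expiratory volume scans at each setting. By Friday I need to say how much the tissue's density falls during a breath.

Ordinarily I would subtract the middle slice's expiratory mean from its inspiratory mean, but that compares different tissue. Inspiration pushes lung caudally, and here pig lung gets denser towards the hila, by roughly 3 HU/mm. Denser tissue arrives and hides part of the fall. Basal collapse might suggest the reverse, but only the neighbouring few millimetres count.

First I need the gradient, g. I will mask large vessels and bronchi consistently, then regress inspiratory mean density on position across the three dynamic slices, with cranial positive. Labs have had mixed results, so I must check the sign in our animals.

Next comes mean caudal displacement, d. I will deformably register the expiratory volume to the inspiratory one at each PEEP, inspect the alignment, and look at ventral, middle and dorsal bands separately.

Then tissue change = observed change − g × d, with changes taken as inspiration minus expiration. If I saw −70 HU, with g = 3 HU/mm and d = 3 mm, I would estimate −79 HU. This correction lacks direct validation, so I will check it against tracked-tissue and fixed-plane changes in the volumes.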